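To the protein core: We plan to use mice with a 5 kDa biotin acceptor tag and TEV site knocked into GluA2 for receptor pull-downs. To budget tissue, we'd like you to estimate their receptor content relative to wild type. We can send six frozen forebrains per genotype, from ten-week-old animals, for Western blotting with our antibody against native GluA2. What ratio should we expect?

From the core: Your estimate would use one form of a protein as the yardstick for another. Signal converts to amount only if both forms are detected equally well, and any shortfall in detection looks just like missing material.

Here the yardstick is untagged GluA2. With this small tag, the receptor can run as a smeared doublet and read significantly low even when its abundance is normal. Nobody knows why. Expect an untreated ratio that may fall below one, and that could have you breeding more mice than you need.

We suggest removing the tag before measuring. We would lyse without SDS, heat or cysteine-alkylating inhibitors, which inactivate TEV, and divide every lysate, wild type included, into protease and mock portions. Our pilot would start at one part TEV to fifty parts protein by mass, for an hour at 30°C, increasing until the receptor loses its tag signal and forms a single band. All four conditions would then be blotted together. Budget your tissue from the knock-in to wild-type ratio in the cleaved portions.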